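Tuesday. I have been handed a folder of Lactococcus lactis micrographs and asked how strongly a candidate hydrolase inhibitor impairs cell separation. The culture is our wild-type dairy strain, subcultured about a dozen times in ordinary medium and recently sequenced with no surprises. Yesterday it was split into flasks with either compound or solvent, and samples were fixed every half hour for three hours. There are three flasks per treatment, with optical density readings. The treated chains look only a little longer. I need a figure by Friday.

Do those dozen subcultures matter? They would if this were a hydrolase knockout. Living without the enzyme for several passages can soften the growth and chaining defects with nothing showing in the genome, and I would want fresh isolates to set against their descendants. But these cells had a working enzyme through every transfer and only met the compound yesterday. The samples cover the first few divisions after exposure, so I already have the initial response. A normal comparison with the solvent control will do.

I will hide the labels, select fields systematically, and count cells per chain, keeping a separate tally of clumps. Then I will plot the median and upper tail against time for each flask. Growth rates will come from the slope of log optical density, bearing in mind that chaining can affect scattering. Flasks are my replicates, and I should mention that they share one starter.

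If the shift is small, I will report a small effect at this dose over three hours. Whether the compound fully blocks its target needs a separate assay.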